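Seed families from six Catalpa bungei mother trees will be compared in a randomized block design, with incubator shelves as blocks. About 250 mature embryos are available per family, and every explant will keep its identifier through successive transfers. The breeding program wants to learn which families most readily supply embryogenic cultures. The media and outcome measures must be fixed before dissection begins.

The customary screen would put every family on 2,4-D with little cytokinin and compare callus frequencies. With this material, that risks ranking families by brown tissue that will not survive subculture.

We will instead induce on MS with 0.2 mg/L naphthaleneacetic acid (NAA) and 1.0, 1.5 or 2.0 mg/L benzyladenine (BA), using three blocks of about 27 explants per family and dose. Several doses are needed because little is known beyond one genotype. Green, yellow and brown responses will be tallied separately. Each family's preferred dose will be the one giving most green callus, with less browning deciding near ties.

Green, compact callus is the expected precursor of embryogenic tissue. It will proceed, under 16-hour days, to DKW containing 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Because DKW is unlikely to complete the conversion, yellow-green tissue will finish on 1.5-strength MS containing 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.

Families will be compared on the product of their three stage rates. Yields of a few percent are likely, so rankings will be provisional.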